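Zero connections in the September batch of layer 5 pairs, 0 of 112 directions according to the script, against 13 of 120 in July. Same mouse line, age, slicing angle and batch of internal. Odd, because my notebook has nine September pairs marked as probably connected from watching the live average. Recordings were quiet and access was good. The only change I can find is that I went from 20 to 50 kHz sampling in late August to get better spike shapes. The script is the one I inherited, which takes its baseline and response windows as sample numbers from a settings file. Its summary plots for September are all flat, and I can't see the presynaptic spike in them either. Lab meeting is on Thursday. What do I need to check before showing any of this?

The script is almost certainly measuring the wrong part of each sweep. At 50 kHz, sample numbers chosen for 20 kHz point to times only 40% as far in, so a window meant for 100 ms lands at 40 ms, probably before the stimulus. That would explain both the flat responses and the missing presynaptic spike, which should be there even in unconnected pairs.

1. Plot a full raw average from one of your nine notebook pairs, showing both channels and taking the sampling rate from the file header. Overlay the script's windows. A spike and response falling after them confirms the problem.
2. Copy the settings file and multiply the window positions and lengths by 2.5 for the 50 kHz recordings. The lasting fix is to specify milliseconds and convert using each file's own rate.
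3. Look for anything else counted in samples, including smoothing, spike alignment, latency limits and the test pulse used for access resistance. Check whether the acquisition filter changed too, since extra noise could affect detection.
4. Run the corrected script on July, which should return the same 13 connections. Then rerun everything recorded since the switch, including late August.
5. Inspect all 112 averages with the same criteria as July, ideally without looking at your notebook labels, and compare afterwards. July's rate would predict about 12 connections, so your nine candidates are in the right range.

If the spike is still missing with correct windows, check the channel assignments and stimulus onset, which may have changed when the protocol was edited. Should the script take too long to repair, measure the averages by hand, starting with those nine pairs, and call the result provisional.

On Thursday, leave out 0 of 112 as a connectivity result. Show the corrected count if you have it, or otherwise July's data and one September trace with the old and corrected windows marked. Your raw recordings should be perfectly usable.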